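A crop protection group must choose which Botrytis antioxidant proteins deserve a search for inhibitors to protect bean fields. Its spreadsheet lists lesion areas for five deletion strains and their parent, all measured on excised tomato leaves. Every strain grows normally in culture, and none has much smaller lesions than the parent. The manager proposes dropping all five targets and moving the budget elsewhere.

Question 1. Does the spreadsheet justify dropping them?

No. Excised tomato leaves can largely conceal detoxification defects that appear on attached leaves of other hosts, so useful targets could be discarded.

Question 2. What should determine the shortlist?

Test all strains together on tomato and attached bean, Nicotiana benthamiana and Arabidopsis, using ungerminated spores in three runs. Subtract droplet areas, normalise to the parent within host and run, and record lesion frequency. Fit strain, host and their interaction, accounting for run and plant. If effects differ by host, rank targets on bean, the intended crop. Evidence for this panel is limited, so pilot the growers' cultivars.

Question 3. How could the group check that a target protects the fungus against the plant's oxidative burst?

Infect normal and RBOHD activation-impaired Arabidopsis. Divide the mutant/parent lesion ratio on impaired plants by the ratio on normal plants. A confidence interval above one supports that role. Larger mutant lesions alone are insufficient, because the parent also benefits.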